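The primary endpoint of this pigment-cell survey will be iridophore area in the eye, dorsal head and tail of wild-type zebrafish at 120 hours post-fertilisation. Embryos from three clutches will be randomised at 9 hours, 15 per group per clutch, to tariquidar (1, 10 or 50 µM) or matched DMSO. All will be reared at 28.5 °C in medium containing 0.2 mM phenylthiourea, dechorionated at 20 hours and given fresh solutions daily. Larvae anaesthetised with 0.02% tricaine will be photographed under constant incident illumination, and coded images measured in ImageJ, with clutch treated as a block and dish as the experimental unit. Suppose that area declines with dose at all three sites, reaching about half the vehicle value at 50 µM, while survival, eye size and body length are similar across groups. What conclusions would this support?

The phenylthiourea deserves a look first, since it is a pigment inhibitor present at 4 to 200 times your drug concentration. It acts on the copper enzyme tyrosinase, whereas iridophores reflect using guanine crystals, and they remain conspicuous at the standard 0.2 mM. Your vehicle larvae receive it too, so it cannot by itself create a tariquidar dose trend. Blocking efflux would have to raise its internal level enough to halve iridophore area, but a permeable molecule of about 150 daltons should equilibrate largely by diffusion over several days. Greater exposure should also show up as smaller eyes or poorer growth, which you don't see.

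Solubility is the other consideration. Tariquidar at 50 µM is roughly 30 µg/mL, a lot for such a hydrophobic compound, and some may precipitate or stick to the dish. Daily renewal limits depletion, and any remaining loss would tend to flatten the dose response. It could make the nominal concentration overstate exposure, but it would not plausibly halve reflective area at three sites. Just note any cloudiness and report the doses as nominal.

General delay is also a poor explanation. Iridophores appear at around two days and accumulate over the next three, so halving their area would need a lag of very roughly a day or more. That should be noticeable in eye size and body length.

You could conclude that tariquidar dose-dependently reduces reflective iridophore area in the eye, dorsal head and tail at 120 hours, to about half at a nominal 50 µM under these rearing conditions, without gross toxicity or growth retardation. Area alone doesn't distinguish fewer cells from smaller cells or less guanine per cell, and it doesn't identify the drug's target. Counting cells with an iridophore marker and testing candidate ABC transporters genetically would address those next questions.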